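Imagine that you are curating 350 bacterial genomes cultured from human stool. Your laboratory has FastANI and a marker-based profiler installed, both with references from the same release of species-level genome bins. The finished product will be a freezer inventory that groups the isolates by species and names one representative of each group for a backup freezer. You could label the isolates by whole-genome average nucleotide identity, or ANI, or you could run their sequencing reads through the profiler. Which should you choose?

Begin by asking what the labels will be used for. There is a circumstance in which the choice needs special care. When human gut isolates are joined to abundances from a marker-based profiler, genomes from one ANI bin can consistently be reported under another, even with the same release. The join can then show a false absence or another bin's abundance. In that circumstance you would put simulated reads from every bin through the profiler to learn which names it uses.

Now look at our product. It is an inventory with a set of representatives, so we are only classifying and dereplicating genomes. No label will be used to fetch an abundance, and there is no join to go wrong. ANI is sufficient, and the ordinary procedure applies.

First, collect the centroid genome for each reference bin. Where a bin has no centroid, use a representative genome.

Second, run FastANI for each isolate against those references. Note both the identity and the share of the genome that aligns, which you get by dividing matched fragments by total query fragments.

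Third, take the best hit with more than 94% identity and more than 30% alignment as the working assignment. Why 94, when you have learned 95 as the species boundary? The lower figure is meant to accommodate slightly broader species. Remember its cost, though. Two isolates can each be close enough to the centroid while differing from each other by up to 10–12%, so sharing a bin does not make them interchangeable strains.

Fourth, enter genomes that miss the cutoff as unassigned, and keep them apart from the named groups.

Finally, group the assigned isolates by bin and choose one with a good assembly from each. Write down the reference release and the thresholds so that the next curator can reproduce your groups.

Would the profiler add anything you need? It would tell you what that software calls each isolate, which is no proof of species membership and is not what the inventory asks. Choose FastANI, and organise the freezer by its labels.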